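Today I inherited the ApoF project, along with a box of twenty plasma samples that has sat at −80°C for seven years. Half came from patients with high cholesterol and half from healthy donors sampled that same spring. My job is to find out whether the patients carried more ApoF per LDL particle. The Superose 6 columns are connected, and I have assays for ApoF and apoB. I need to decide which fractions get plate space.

I should assay everything from before LDL until after albumin, then credit the 96 kDa ApoF peak to LDL. Seven years frozen means most of LDL's ApoF will have detached and will run there. Plating only LDL could erase the difference I am seeking.

My ratio will be (LDL-peak ApoF + 96 kDa-peak ApoF) ÷ whole-peak LDL apoB, all in moles. The 470 kDa HDL-associated pool seems to stay put, so I will exclude it. This reconstruction has thin support, so I will confirm that a fresh draw lacks the smaller peak.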